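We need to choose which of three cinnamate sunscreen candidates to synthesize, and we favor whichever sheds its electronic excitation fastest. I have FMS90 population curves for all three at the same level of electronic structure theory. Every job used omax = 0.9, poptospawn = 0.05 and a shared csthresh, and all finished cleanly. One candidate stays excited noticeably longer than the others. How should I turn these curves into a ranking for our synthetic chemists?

Rerun all three candidates with omax at 0.5 before ranking them. Your slow compound may simply be the one that lost the most spawns.

Although 0.9 looks like a generous allowance for overlap between a back-propagated child and the existing basis, it also obliges each child to overlap its parent by more than 0.9 at birth. Useful children can fail that requirement, leaving population excited in a job that finishes normally. The loss depends on each molecule's surfaces, so a common setting need not cancel out of a ranking. Going down to 0.1 causes similar trouble by excluding children as redundant.

Start with a few pilots per compound at a low csthresh. Plot the coupling magnitudes, then place the threshold where it catches the foot of every peak. Take care here, because this setting can outweigh omax, and your shared value may not suit all three. Lowering it does lead toward convergence.

Next, reduce poptospawn to 0.01. Use the standard optimized widths, and leave the time step, regularization and overlap screening near their defaults.

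Then run each ensemble at 0.5, repeating a subset at 0.4 and 0.6 with unchanged initial positions and momenta. Support for this interval comes from few systems, so the repeats matter. Wherever populations diverge, compare the numbers of accepted children and see which overlap condition blocked the others. With source access, you can adjust the two conditions independently.

Finally, extract the same measure for each candidate, such as the time to recover half the ground-state population, and bootstrap over initial conditions for its sampling uncertainty. Exclude the old 0.9 curves from both estimates and intervals. Recommend a winner only if its lead exceeds that uncertainty and persists from 0.4 to 0.6.

Tell the chemists that even a stable order remains a prediction. Exact quantum dynamics on a small model, where practical, would provide a check on the propagation.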